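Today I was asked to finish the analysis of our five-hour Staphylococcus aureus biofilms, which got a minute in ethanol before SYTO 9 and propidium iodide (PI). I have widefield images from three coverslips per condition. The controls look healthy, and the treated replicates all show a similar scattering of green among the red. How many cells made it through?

Matching replicates could all share one bias. SYTO 9 sticks around the membrane too, and PI doesn't dislodge it, so damaged cells with apparently no nucleic acids left remain green outlines. Our microscope would smear those into convincing survivors. Green therefore gives me only an upper bound on survival, and red a lower bound on damage, assuming extracellular PI signal is minor. Not every lab sees this, so it needs checking here. Next I'll resolve rim from interior in the green population and recalculate the intact share as filled green cells over all cells, rings included.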